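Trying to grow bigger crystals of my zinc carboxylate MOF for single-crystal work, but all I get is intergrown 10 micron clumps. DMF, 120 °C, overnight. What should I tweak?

Slow the nucleation first. I'd drop to 85 to 100 °C, halve the concentrations and leave it undisturbed for three to five days. DMF releases base more slowly when cooler, so fewer crystals start.

Alongside that, screen a modulator in small vials, trying 0, 5, 15 and 40 equivalents of acetic or benzoic acid per linker. If vials stay clear for a week, reduce the acid or raise the temperature. Use fresh DMF, since old bottles contain dimethylamine, and filter the solutions into new, unscratched vials.

If clumps persist, try DEF as the solvent, or seed a fresh solution with a few fragments. Check by powder diffraction that the phase hasn't changed, and keep the crystals in mother liquor. Around 50 to 100 microns is usually enough, and a synchrotron may manage a single 10 micron fragment.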